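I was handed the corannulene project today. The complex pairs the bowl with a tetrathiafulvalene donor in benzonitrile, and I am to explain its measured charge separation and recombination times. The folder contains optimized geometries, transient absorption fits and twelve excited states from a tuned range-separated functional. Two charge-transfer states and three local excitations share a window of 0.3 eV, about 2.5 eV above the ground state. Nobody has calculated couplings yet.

The five crowded states clearly need treating together. Could I handle the ground state pairwise afterward? No, because the two-state coupling scales with the gap times the off-diagonal charge difference. If mixing adds just 0.03 e, a denominator of 1.5 gives me 50 meV of artifact. Recombination couplings could be overstated 30- to 100-fold, against perhaps threefold either way for separation. Picking fairly pure states would not save me.

I will therefore run multistate fragment charge difference on all thirteen states, ground included. I need to diagonalize the donor-minus-acceptor charge matrix, separate eigenvalues near 0 from those near ±2, and carry the Hamiltonian into that basis. Rediagonalizing each block leaves my couplings between the blocks.

Not every lab finds the same effect, so I will keep the pairwise values for comparison and add higher states until recombination holds steady.

Then I need relaxed, state-specifically solvated driving forces, Marcus–Levich–Jortner rates and a kinetic model with internal conversion. Matching the fits would be only indirect support, given how strongly inverted-region rates depend on the energetics.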